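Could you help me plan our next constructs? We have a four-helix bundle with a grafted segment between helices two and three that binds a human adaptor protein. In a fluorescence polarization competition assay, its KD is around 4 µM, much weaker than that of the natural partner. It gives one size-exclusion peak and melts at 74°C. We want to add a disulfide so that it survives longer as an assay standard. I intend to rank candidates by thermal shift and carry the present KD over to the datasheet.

Your competition curve comes from a population of bundles, of which only a fraction f may hold the segment in its binding shape. In a simple model, apparent KD = intrinsic KD / f. Melting curves and size exclusion do not measure f, because a bundle with displaced helices can still be stable and monomeric. Since helices are stiff, a disulfide at their far ends can reposition the segment and improve affinity more than tenfold, even beating closer crosslinks. You therefore cannot carry the KD over.

1. Establish a target. In the natural partner, mutate the contacts that your graft lacks and measure its affinity.
2. Search all four helices for interhelical pairs with Cβ atoms about 3.5–4.5 Å apart and χ3 near ±90°. Leave binding residues and those that shape the segment intact.
3. Spread your choices. Above all, include a scaffold-only pair linking helices two and three at the ends farthest from the graft. Add one near the junctions and one tying the segment to another helix.
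4. Purify the oxidized monomers, and exclude covalent dimers on a nonreducing gel.
5. Titrate every variant on the same plate as the parent. Scout from 5 nM to 50 µM, then center a separate twofold series on each transition. Read again later to confirm equilibrium, and fit a competition model to obtain KD. Check that the tracer's affinity does not limit your measurement of the tightest binders.
6. Choose by affinity and off-rate, using a biosensor for the latter. Compare the winner with your target and, if possible, solve its complex structure.

Support for distant crosslinks is limited, and they may not win in your fold. Expect less improvement if the parent already matches the target. Whichever construct you keep, put its own measured KD on the datasheet.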